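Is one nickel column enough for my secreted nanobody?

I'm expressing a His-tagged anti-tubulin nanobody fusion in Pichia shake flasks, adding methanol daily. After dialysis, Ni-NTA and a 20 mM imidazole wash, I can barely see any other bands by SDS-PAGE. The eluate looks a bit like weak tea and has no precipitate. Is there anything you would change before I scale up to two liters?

Best answer: I would add a wash, because that tint is probably yeast pigment bound to your nanobody. SDS-PAGE won't report it, and extra salt, imidazole or Triton X-100 won't dislodge it. After your imidazole wash, give the column 20 bed volumes of 1% lauryldimethylamine N-oxide (LDAO) in Tris-buffered saline, then 30 without LDAO to clear it. Elute normally. You should keep essentially all your protein, although evidence is limited. Try a small batch both ways, comparing yield and tubulin binding, and confirm that absorbance across 350–500 nm disappears.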